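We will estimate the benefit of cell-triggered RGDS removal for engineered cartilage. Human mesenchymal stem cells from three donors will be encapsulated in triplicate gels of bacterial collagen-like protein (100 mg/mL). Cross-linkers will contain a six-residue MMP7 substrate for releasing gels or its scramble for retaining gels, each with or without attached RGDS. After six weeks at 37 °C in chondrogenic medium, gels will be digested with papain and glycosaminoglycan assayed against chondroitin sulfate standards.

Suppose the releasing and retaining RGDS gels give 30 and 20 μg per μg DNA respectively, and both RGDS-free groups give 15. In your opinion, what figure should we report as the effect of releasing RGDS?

The releasing gels exceed the retaining gels by 10 μg per μg DNA, but cleavage both frees RGDS and loosens the network. The RGDS-free pair estimates the effect of loosening alone, and that difference is zero.

If the resulting estimate proved wrong despite these controls, one unseen cause could be cleavage of the scramble or backbone, allowing the retaining gels to lose RGDS too. Equal RGDS-free values would not reveal this. However, scrambling disrupts the residue order that MMP7 recognises, and a folded collagen-like helix is a poor substrate. Erasing the contrast would require similar release from both gels, which is hard to reconcile with 30 against 20. Minor leakage would most likely make the estimate slightly conservative.

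Another possibility is that attaching RGDS uses up cross-linking ends, so that degradation opens those gels more than their RGDS-free counterparts. To explain the result, loosening would have to raise glycosaminoglycan by half in one pair while doing nothing in the other, at the same high protein concentration. A small contribution is possible, but nothing here suggests such a sharp threshold.

Finally, normalisation could mislead if the releasing gels lost cells after depositing matrix. They would need a third less DNA at the same total glycosaminoglycan to produce the whole difference. Cleavability caused no such shift in the ratio without RGDS, so this is unlikely, and the DNA values already collected will show it directly.

The figure to report is (30 − 20) − (15 − 15) = 10 μg glycosaminoglycan per μg DNA at six weeks, a 50% increase for releasable over retained RGDS. The 15 μg per μg DNA advantage over RGDS-free gels is the combined benefit of supplying RGDS and then releasing it, of which 5 is obtained with retained RGDS alone.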